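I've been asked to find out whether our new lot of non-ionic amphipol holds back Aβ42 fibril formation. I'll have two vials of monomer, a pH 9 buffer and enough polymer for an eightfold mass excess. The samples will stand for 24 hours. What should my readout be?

I'd normally reach for thioflavin T, but that means counting binding sites with a potential occupant nearby. Covered sites go uncounted. Some antibody fragments leave intact HIV envelope assemblies unbound, probably because neighbouring subunits conceal their target.

For me, polymer could be the obstructing neighbour, and I'd credit it with inhibition it never achieved.

Aβ42 monomer can form plenty of fibrils in amphipol while the dye scarcely responds, possibly because they become coated. Oligomers made in detergent and then trapped in amphipol stay fibril-free, yet read much the same. So I'll book the electron microscope. Once the polymer-free control has fibrils, I'll stain both samples and a polymer blank with 0.75% uranyl formate and compare several fields each. Until then, I can report nothing stronger than reduced fluorescence.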